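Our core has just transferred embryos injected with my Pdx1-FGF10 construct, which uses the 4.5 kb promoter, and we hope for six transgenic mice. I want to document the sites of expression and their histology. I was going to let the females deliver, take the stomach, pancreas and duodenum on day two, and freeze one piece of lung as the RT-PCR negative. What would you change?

Harvest at E18.5 and count lung among your expressing organs. Something like half your founders may have badly malformed lungs, though that estimate is loose, and they could die before day two. Early lung expresses Pdx1 weakly, and FGF10 probably keeps those cells going after they would normally switch it off. Save all five lobes from each embryo individually, because a lone affected lobe is easily missed. Run transgene-specific RT-PCR and in situ hybridization at several levels on each, and take your negatives from nontransgenic littermates.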